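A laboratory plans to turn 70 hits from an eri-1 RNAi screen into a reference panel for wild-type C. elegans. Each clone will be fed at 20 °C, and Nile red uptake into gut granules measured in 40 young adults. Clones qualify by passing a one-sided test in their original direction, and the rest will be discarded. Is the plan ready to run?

The test assumes that a direction found in a sensitised system holds in an ordinary one. Yet sensitising can make a perturbation both deeper and more widespread, and either change might turn its net effect around.

Here eri-1 strengthens knockdown and extends it to neurons, while staining is free to rise or fall. A clone that dims eri-1 worms but brightens wild type would be discarded as inactive.

The plan needs amending. Expect many weaker hits and a few reversed ones, some of them strong. Run both strains together at matched stages, using two-sided tests on log2(knockdown / the same strain's empty vector). Where the confidence intervals fall on opposite sides of zero, keep the clone and repeat independently. Then dilute it with empty-vector bacteria in eri-1. If the wild-type direction appears, depth is the likely explanation. If not, compare gut-restricted with neuronal knockdown.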